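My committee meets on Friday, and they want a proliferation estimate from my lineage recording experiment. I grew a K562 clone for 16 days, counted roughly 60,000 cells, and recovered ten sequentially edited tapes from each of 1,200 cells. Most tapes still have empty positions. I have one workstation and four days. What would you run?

With four days, use a simply rescaled tree.

Calculate distances that count edits as shared only up to the first mismatch on each tape. Cluster by UPGMA, then stretch every branch by 16 divided by the root height. Hold those dates constant while fitting a birth-death-sampling model, and present birth minus death as r.

Resist polishing the branch lengths with a Bayesian editing model while keeping the topology. It sounds more rigorous, yet growth can come out over twice as high, perhaps because misplaced cells drag their ancestors toward day zero.

Leave the sampling fraction free. Your counted 2% belongs in a comparison run, as imposing it can skew r. For both runs, see whether exp(16r) approaches 60,000 and ln(2)/r resembles your line's doubling time. This shortcut has had little validation and assumes steady editing, so show those checks.

Tell the committee that the interval leaves out tree uncertainty. Afterwards, run the preferred analysis, joint inference of topology and times in SciPhy, allowing a couple of weeks for 1,000 randomly chosen cells.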